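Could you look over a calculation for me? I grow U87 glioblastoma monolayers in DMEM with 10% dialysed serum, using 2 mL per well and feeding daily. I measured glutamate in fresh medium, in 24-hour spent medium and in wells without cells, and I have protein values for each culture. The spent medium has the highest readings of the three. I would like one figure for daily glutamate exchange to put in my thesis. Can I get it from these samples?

Yes, your two time points will do. I would hesitate if you had patient-derived monolayers in serum-free physiological medium. Those can use up their roughly 100 µM glutamate within about 3 hours and go without for the next 21. A day-old sample then tells you only what you fed them, and you need early samples to get a rate.

Your cultures are adding glutamate to the medium, as serum-grown lines in conventional media can. There is no exhausted supply to cap the difference, so proceed normally.

1. Subtract the 24-hour cell-free concentration from the spent-medium concentration, both in µM.
2. Multiply by 2 mL to get the nmol released.
3. Divide by protein in mg to get net release per mg per day. Divide again by 24 if you want an hourly average.

Label the result as net release over the feeding interval. Findings on glutamate handling differ among labs, so check the direction of change again, with a few early samples, if you switch line or medium.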